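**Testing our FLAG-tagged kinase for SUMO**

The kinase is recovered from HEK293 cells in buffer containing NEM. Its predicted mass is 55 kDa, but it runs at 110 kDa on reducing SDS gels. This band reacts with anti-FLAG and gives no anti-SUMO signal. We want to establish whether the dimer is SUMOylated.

1. Break the dimer into monomers by prolonged incubation in reducing 2× SDS loading buffer. SDS-resistant dimers can conceal SUMO on a blot while FLAG stays visible.
2. Find the shortest effective treatment, tentatively within 5–60 minutes at 95°C. Require monomer to accumulate as dimer fades, because fading alone could mean loss.
3. Probe the released material for SUMO and FLAG, expecting singly modified kinase near 70–75 kDa.
4. Run an ordinary preparation alongside. Evidence for masking is sparse, and this lane shows whether dissociation revealed anything new.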